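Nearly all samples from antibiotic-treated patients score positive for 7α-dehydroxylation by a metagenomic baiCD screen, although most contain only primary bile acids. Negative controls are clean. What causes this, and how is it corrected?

The likeliest cause is that the screen is counting baiCD homologs. BaiCD belongs to a widespread family of flavin oxidoreductases, with relatives in organisms that bloom after antibiotics, such as FadH in Enterobacteriaceae. These reads really are in the sample, so the blanks stay clean.

To check, search a few hundred of the hits against a comprehensive protein database. Best matches to unrelated organisms, modest identity to true BaiCD and coverage piled on conserved domains confirm the problem.

Correct it by basing the call on baiE. Agreement with baiA, baiB, baiF and baiH adds little, as they also belong to large families. Treat baiG or baiI as support, though some producers lack them. Add the homologs as decoys and retain only reads whose best hit is a genuine Bai protein, starting at 80% identity over 30 amino acids and two independent fragments per gene. Use diverse references, including uncultured Oscillospiraceae, since narrow ones miss producers and looser thresholds admit unrelated baiE-like genes. Shallow negatives are weak because baiE is short.

This rule is provisional, so test it on simulated reads with and without Clostridium scindens, then set an abundance threshold against measured deoxycholic and lithocholic acid, holding some samples back for validation.

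If the whole operon is convincingly present, carriers may simply be too scarce or inactive, since relative abundance hides a collapse in bacterial load. Quantitative PCR per gram of stool will show this. If the primary bile acids are mostly conjugated, lost bile salt hydrolase activity may be withholding the substrate. For unresolved samples, anaerobic incubation of stool with labeled cholic acid tests activity directly.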